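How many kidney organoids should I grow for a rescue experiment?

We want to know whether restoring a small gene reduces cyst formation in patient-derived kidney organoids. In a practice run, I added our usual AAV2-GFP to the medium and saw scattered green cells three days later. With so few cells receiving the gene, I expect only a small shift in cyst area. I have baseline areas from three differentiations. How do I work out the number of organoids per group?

Try AAV6 before calculating sample size, because your expected effect depends on how many cells receive the gene. Added to medium, AAV6 can label nearly all human renal epithelial cells in a monolayer and light up most of an organoid, while AAV2 reaches a small minority. Extra replicates will not stop uncorrected cells from forming cysts.

Count a dissociated sibling organoid, then give intact ones the same GFP cassette in AAV6 or AAV2 at 100,000 vector genomes per cell. After 72 hours, measure positive live single cells by flow cytometry, gating on untreated organoids. Section others to see whether the core and cyst-forming epithelium are labelled. That check matters, as the organoid evidence is limited and rests on imaging.

Next, pilot your real gene in the better capsid against a matched control vector. Use the lowest dose that gives adequate coverage without injury, and follow cyst area for several weeks, since GFP coverage does not guarantee rescue. Base your power calculation on that pilot and on the variation between differentiations.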